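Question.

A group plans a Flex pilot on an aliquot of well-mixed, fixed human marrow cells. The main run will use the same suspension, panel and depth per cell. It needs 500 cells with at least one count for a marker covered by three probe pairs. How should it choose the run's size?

Model answer. An unrepresentative pilot is little concern, since both runs sample one mixed suspension.

Detection does depend on particular binding sequences, and these can undercount their targets, much as one primer can make a plant's major transcript seem minor. Flex probes for a gene can differ over a hundredfold, leaving one to provide almost every count. Comparing abundances between genes therefore calls for inspecting probe means and perhaps averaging the stronger probes.

That imbalance may well occur here, but it misleads only when counts stand for something else. This target is defined by observed counts, and the pilot already includes any losses. Divide 500 by the pilot's positive fraction, using default sums, and add the usual allowance for sampling and cell recovery.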